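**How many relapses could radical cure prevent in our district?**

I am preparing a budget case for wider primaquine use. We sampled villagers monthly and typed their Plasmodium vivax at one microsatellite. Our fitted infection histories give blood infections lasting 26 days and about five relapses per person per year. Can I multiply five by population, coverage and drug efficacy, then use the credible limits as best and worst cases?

**Best answer:** That probably overstates the relapses prevented, even in your worst case. With one marker, these models tend to chop a persistent infection into brief episodes and count each join as a relapse. Duration and time to relapse both come out short, so treat 26 days as a likely minimum.

Simulate your survey with durations up to several times longer and with lower relapse rates. Refit using identical priors, and keep every scenario that returns estimates like yours. Run the budget on those scenarios' true relapse counts, and present that range.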